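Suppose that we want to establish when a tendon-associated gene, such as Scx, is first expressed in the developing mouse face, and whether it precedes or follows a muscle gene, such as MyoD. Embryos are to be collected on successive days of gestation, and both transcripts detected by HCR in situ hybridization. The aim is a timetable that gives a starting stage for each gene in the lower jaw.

Build the timetable from unfixed, fresh-frozen sections imaged by confocal microscopy. The preparation matters because a transcript can be present before a given workflow detects it.

In fixed whole mounts, cleared with iDISCO+ and imaged by light sheet, the jaw shows MyoD at E11.5 and Scx by E12.5, so MyoD appears to lead. Raising the Scx probe from 4 to 8 pmol makes the E11.5 ribs and limb stain clearly while the jaw remains blank. That negative looks well controlled, yet fresh-frozen sections reveal low Scx in facial mesenchyme at E11.5. Neither extra probe nor good staining elsewhere shows that the face lacks the transcript. The workflows differ in fixation, sectioning, clearing and microscope, and which difference is responsible is unsettled.

The procedure is as follows.

1. Collect a series that includes the stages that look negative in whole mount. For facial Scx, E11.5 is essential, and E10.5 is a sensible younger stage.
2. Embed the embryos in OCT without fixing them, freeze them, and cryosection the face.
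3. Perform HCR directly on the slides for both genes, so that their dates come from the same workflow.
4. Image by confocal without clearing.
5. Image a no-probe slide with identical settings, and accept faint signal only if it exceeds that background.
6. Locate the signal anatomically. Expression somewhere in the face does not date expression in the lower jaw.
7. Report the earliest detection together with the method. If the youngest stage is positive, write that onset is at or before that stage.

Because both genes are detectable at E11.5, that stage cannot order them, and the true onset of facial Scx remains open. Early Scx also does not prove that tendon cells are present. When the genes tie, section younger embryos before assigning an order.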